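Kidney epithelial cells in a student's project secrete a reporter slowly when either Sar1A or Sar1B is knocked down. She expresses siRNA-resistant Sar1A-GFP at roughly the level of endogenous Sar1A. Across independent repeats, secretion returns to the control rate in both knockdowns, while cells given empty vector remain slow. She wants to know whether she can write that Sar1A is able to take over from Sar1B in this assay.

Start by checking which way the cross-rescue came out. It succeeded, and the ordinary conclusion follows from how rescue arises.

Suppose that the added Sar1A must supply activity S to cover its own loss and activity C to cover the loss of Sar1B. Let the native protein supply N, and let a fusion retain a fraction f of that. Self-rescue then shows that fN ≥ S.

Had cross-rescue failed, we would know only that fN < C. Both inequalities can hold while N ≥ C, which is why such a failure has to be repeated with untagged protein, however good the self-rescue looks.

The student instead observed recovery, so fN ≥ C. Whatever the tag may have cost, enough activity remained, and she needs no untagged repeat to show substitution.

She can calculate recovery in each repeat as (rescued rate − knockdown rate) / (control rate − knockdown rate) and report the mean with its uncertainty. She can then write that Sar1A, supplied as a GFP fusion at this level, replaces Sar1B in reporter secretion. The reverse direction is a separate question.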